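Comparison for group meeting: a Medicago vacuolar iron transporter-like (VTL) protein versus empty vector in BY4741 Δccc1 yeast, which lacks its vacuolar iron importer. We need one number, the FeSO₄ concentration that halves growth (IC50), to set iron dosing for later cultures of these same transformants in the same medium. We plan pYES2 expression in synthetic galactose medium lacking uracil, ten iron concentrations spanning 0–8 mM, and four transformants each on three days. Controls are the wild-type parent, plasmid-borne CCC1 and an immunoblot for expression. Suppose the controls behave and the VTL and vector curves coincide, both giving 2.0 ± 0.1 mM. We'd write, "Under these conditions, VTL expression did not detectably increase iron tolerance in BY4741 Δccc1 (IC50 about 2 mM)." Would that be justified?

For the sentence to hold, the assay must be able to reveal increased tolerance, the protein must be made, and the curves must be precise enough to compare. The wild-type parent establishes that the deletion causes iron sensitivity, while rescue by plasmid-borne CCC1 shows that protection is detectable in this medium. The immunoblot answers the concern about failed galactose induction. An IC50 of 2 mM lies well inside the tested range, and agreement to about 5% with four transformants on three days leaves little room for a substantial shift. Because the whole curves coincide, the shared midpoint is not hiding a benefit at higher doses.

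The least secure assumption is that a protein called a vacuolar transporter actually reaches the yeast vacuole and works there. A blot cannot establish this, and a plant protein could be misfolded or sent to another membrane. That would undermine a claim that VTL cannot transport iron. The proposed sentence, however, says only that expressing it did not detectably improve tolerance in this strain under these conditions. Mislocalization would explain that result without making it false, and the later cultures will carry the same construct, so localization work would not change their dosing.

Iron chemistry raises a similar question. Ferrous iron oxidizes and interacts with medium components, so 2 mM added FeSO₄ need not mean 2 mM available iron. This would matter when transferring the value to another medium or treating it as a property of the transporter. Here the quantity needed is the amount to add to the same medium for the same transformants, which is exactly what the experiment measures.

Given those results, the statement would be justified as written. Go ahead as planned and use about 2 mM as the working IC50.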